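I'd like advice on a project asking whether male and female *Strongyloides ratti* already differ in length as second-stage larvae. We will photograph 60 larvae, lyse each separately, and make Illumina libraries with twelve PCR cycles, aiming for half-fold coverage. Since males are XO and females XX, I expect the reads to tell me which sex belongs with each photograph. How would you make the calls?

Most people would divide X depth by autosomal depth and ask whether the result lies nearer 1 or 0.5. That could put many females in your male group and blur any length difference. With amplified libraries, this species' XX infective larvae come out around 0.7, which is nearer the male expectation. Don't borrow that number, since it hasn't been pinned down beyond one dataset and other labs' results are mixed.

Instead, put known females through your own lysis and twelve cycles. Independently sexed second-stage larvae are best. Infective larvae are always female and can stand in, although the stage difference makes them a provisional reference.

Average their ratios to get b. Compare their X and autosomal windows at matched GC too, and revisit the mapping if the X still runs low. Provided the sexes share the bias, expect females around b and males around b/2, though the error rate of such calls is not yet known.

If your controls land near 1, use the usual expectations. Otherwise, try assigning each photograph by whichever of b and b/2 is closer.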